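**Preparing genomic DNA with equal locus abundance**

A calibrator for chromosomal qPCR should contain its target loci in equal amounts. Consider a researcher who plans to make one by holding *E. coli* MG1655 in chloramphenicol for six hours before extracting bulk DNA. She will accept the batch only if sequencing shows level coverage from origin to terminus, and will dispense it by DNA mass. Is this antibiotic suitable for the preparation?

Chloramphenicol is suitable. It blocks the protein synthesis needed for continued initiation while allowing existing forks to reach the terminus. Once all rounds have finished, each chromosome contributes one copy of every single-copy locus.

The choice of drug needs more attention when the result is a number of chromosomes per cell. In MG1655, chloramphenicol can yield about a quarter more than rifampicin, even when both produce well-resolved cytometry peaks. Experience is mixed across laboratories, so anyone combining such counts should first try both drugs on portions of the same cultures.

Here, however, the DNA is pooled and dispensed by mass. A cell with eight finished chromosomes supplies the same proportions of loci as a cell with four. Only unfinished replication would upset those proportions, and the planned coverage check tests for exactly that. A remaining slope from origin to terminus would call for a fresh preparation with a longer incubation.

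The researcher should proceed with chloramphenicol alone, confirm level coverage, and aliquot the DNA as her calibrator.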